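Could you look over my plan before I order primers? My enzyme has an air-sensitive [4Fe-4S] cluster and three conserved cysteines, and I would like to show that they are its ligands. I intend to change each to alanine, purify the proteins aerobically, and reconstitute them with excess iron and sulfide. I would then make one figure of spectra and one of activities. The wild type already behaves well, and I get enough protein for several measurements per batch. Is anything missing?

Yes, you need spectra before reconstitution, plus the three doubles and the triple. Reconstitution can refill a site lacking one ligand, leaving almost normal absorbance and over half the activity. Your figures could then make real ligands look dispensable.

1. Scan each protein immediately after purification, keeping air exposure equal. Divide its A410/A280 by the wild-type value. Singles should show their clearest spectral defect here.
2. Reconstitute everything identically, desalt, and rescan at equal concentrations. The triple is your candidate cluster-free control and reveals nonspecific absorbance.
3. Begin assays with equal protein, replicated well enough to detect a 30% drop. Vary enzyme amount and time to check linearity.
4. Look for increasing loss through singles, doubles and triple, and verify that they remain folded.
5. Confirm the cluster type with EPR and iron and sulfide analysis.

It is unclear how common this tolerance is, and many enzymes fail after one substitution, so let a pilot guide your loading. Any activity you recover still leaves function in cells an open question.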